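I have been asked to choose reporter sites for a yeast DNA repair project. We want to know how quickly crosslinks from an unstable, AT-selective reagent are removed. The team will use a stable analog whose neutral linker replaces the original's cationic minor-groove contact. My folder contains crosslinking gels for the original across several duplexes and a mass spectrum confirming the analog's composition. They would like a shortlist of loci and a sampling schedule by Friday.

The missing cationic contact catches my eye, because all our sequence data come from the molecule that still has it. That group may both anchor the original at AT sites and bar it from GC sites. Without it, the preference could flip. My AT-rich reporters might then receive hardly any crosslinks, and I could mistake their scarcity for rapid repair.

There is little evidence on how often this happens, so I will measure it before choosing loci. I need matched single-site duplexes with one or two GC substitutions at central, reacting and flanking positions. I will test both compounds at one pH, each below saturation on its best substrate, and rank sites within each by crosslinked signal over crosslinked plus uncrosslinked signal. Then I will map reacting bases using heat depurination, piperidine and fragment analysis, and check the intact adduct masses.

If rankings and positions agree, even at rejected sites, I can shortlist AT-rich loci and schedule sampling from a measured time-zero level. Otherwise, the analog cannot stand in for the original in this project.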